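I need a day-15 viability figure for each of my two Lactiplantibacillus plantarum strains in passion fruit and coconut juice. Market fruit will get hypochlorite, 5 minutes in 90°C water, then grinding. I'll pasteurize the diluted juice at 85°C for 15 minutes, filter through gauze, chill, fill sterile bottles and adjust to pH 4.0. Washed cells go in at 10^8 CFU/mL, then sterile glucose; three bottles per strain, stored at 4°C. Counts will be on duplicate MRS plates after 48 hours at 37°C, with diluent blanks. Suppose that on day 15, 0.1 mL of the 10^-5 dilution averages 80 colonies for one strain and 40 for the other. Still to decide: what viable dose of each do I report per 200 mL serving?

MRS plates count viable lactic acid bacteria generally, so native organisms from the fruit could look like the added strains. To affect these counts, however, they would have to reach several million per mL. They do not form spores, and 85°C for 15 minutes will kill them very effectively. Any few introduced afterwards from gauze or handling would grow far too slowly at 4°C and pH 4.0 to rival a 10^8 CFU/mL inoculum within 15 days. The colonies can therefore be attributed to the added strains.

Both averages are in the countable range. Plating 0.1 mL of the 10^-5 dilution means that each colony represents 10^6 CFU/mL of juice, giving 8 × 10^7 and 4 × 10^7 CFU/mL, or about 80% and 40% of the starting level.

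For a 200 mL serving on day 15 at 4°C, I will report 1.6 × 10^10 CFU for the first strain and 8 × 10^9 CFU for the second, each with its standard deviation across the three bottles.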